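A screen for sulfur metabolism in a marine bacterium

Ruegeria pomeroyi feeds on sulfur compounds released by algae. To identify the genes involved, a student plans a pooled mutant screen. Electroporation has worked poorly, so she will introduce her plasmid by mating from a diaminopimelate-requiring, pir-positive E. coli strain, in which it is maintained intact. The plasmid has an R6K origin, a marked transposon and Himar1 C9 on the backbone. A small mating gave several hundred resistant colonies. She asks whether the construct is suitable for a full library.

Keep C9 and scale up the mating. A hyperactive transposase can become a liability when it shares a replicating plasmid with its transposon and the recipient must carry both through many generations before induction. Background transposition can then erode the culture, and a host that declines calls for the milder E137K enzyme with promoter and riboswitch control.

The R6K origin removes that concern in this recipient. It requires the Pir protein, which Ruegeria lacks, so the plasmid is present only briefly and is meant to be lost. A recipient normally becomes stably resistant only if the transposon moves during that interval. Reduced activity or tighter expression would sacrifice mutants for no benefit.

The standard procedure applies.

1. Grow the E. coli donor with diaminopimelate and plasmid selection, and grow the recipient in its usual marine medium. Wash the cells to remove antibiotic.
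2. Mix them and spot several independent matings on a medium that supports both and contains diaminopimelate. Use the shortest mating that gives a good yield, since further growth multiplies siblings.
3. Plate on marine agar with the transposon's antibiotic and without diaminopimelate, which eliminates the donor. Plate each parent alone to check the selection.
4. Test a sample of colonies by PCR for the transposon and for absence of the backbone. This detects integration of the whole plasmid.
5. Pool the colonies, freeze aliquots and sequence the transposon-chromosome junctions. Add independent matings until the number of distinct sites levels off, making sure that read depth is not the limit.
6. Grow replicate pools on the sulfur compound and on a reference carbon source for similar numbers of generations. Identify genes whose mutants are specifically depleted, and confirm them with individual mutants.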